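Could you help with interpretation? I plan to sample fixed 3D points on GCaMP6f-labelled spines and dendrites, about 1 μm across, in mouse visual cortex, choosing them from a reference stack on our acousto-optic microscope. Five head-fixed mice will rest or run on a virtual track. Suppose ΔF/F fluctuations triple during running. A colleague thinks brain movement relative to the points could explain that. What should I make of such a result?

The points are fixed in space, and your targets are only about 1 μm across. Running commonly moves cortex by a few micrometres, enough to carry a spine completely out of the focus or bring a bright neighbour into it. Because GCaMP6f fluoresces at rest, this produces large changes without any change in calcium. Movement also increases precisely when the mice run, so averaging five animals will not remove it.

Your colleague is right: motion could explain the entire tripling. Running does modulate visual cortex, but this result would not show that activity had increased in these structures. Abrupt drops below baseline and fluctuations at stride frequency would point to motion, although their absence would not exclude it. Single points leave no image to register afterwards.

I would scan small patches or volumes around each target and register them frame by frame, or use real-time 3D motion correction. Co-express a calcium-insensitive red marker too. Calcium-shaped green transients that persist while the red signal stays steady would support a real increase.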